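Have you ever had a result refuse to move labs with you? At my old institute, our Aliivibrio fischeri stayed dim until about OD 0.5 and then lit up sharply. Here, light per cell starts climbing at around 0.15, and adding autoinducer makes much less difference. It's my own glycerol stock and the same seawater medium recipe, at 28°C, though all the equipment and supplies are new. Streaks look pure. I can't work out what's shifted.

My first suspect is the OD reading. Instruments differ in how they measure scattered light, and an uncorrected plate reader can easily show 0.15 for a culture that reads 0.5 in a cuvette. Your cells could be switching at the same density as ever, and added autoinducer would do less because they have already made their own.

Read one culture on your current instrument and in a 1 cm cuvette on another, and plate dilutions on seawater agar as the light starts rising. Check the final OD too. If the plateau is also about a third of its old value, you probably just need a conversion factor.

If the shift is real, consider autoinducer carried over from a bright starter. Wash the cells, dilute 1:1000 and let light per cell bottom out before testing. Next comes the medium, since new water, peptone or yeast extract can change lux regulation, and autoinducer lasts longer at lower pH. Measure pH during growth and try 50 mM Tris or HEPES at pH 7.5. Different flasks and shakers also change aeration and temperature, so match your old fill volume and orbit, and check the actual liquid temperature.

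Should it persist, ask your old lab for a bottle of their medium and compare the two side by side, with and without fresh autoinducer. That will separate the medium from the equipment. If you now grow in plastic, include glass at the same fill and shaking, since some lots of plastic can switch on a bacterial gene that should be off, though I don't know that lux responds this way.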